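A gene editor naturally assumes that a glowing cell is a corrected cell. Yet a reporter with its own promoter can shine while the repair gene beside it makes almost no protein, possibly because that promoter suppresses the native one.

An engineer likewise trusts microchannels that copy their mold perfectly. Cast in a water-softening plastic, however, they can lose over half their depth during soaking and heat sealing. Both people inspect something that can succeed while a later requirement fails.

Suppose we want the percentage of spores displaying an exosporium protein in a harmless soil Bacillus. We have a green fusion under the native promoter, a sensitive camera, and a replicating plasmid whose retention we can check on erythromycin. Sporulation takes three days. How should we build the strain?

That retention check would be another early inspection. Resistance, like the reporter or the unsealed channel, leaves the remaining work untested: the fusion must be expressed, mature, assemble and stay attached. We would overestimate labeling, then mistake dark spores for ones naturally lacking the protein.

Plasmid fusions can leave many spores dark even with over 99% retention, for reasons still unsettled. So integrate one copy at a neutral locus, such as the amylase gene. Expect dimmer spores, with over 90% labeled, although that experience comes from one species. Choose a few hundred in brightfield, score their fluorescence against an untagged control, and repeat with independent preparations.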